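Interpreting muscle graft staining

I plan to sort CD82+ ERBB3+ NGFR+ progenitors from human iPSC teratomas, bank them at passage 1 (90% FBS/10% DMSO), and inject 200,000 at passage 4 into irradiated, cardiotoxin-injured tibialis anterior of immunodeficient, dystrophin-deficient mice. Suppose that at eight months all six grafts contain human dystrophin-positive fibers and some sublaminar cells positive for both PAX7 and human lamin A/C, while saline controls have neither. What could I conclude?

You could conclude that these banked, expanded progenitors engraft for at least eight months, contribute to dystrophin-producing fibers and supply cells with satellite cell identity.

Human dystrophin identifies the donor contribution to fibers, while PAX7 and human lamin A/C together beneath the basal lamina identify donor cells in the satellite niche. The negative saline controls support staining specificity.

Freezing might have killed or selected some progenitors, but any loss of potency would work against engraftment and could not create these human signals. Success in all six grafts shows that enough competent cells survived. Demonstrating that the niche cells also regenerate muscle and self-renew would take reinjury or secondary transplantation.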